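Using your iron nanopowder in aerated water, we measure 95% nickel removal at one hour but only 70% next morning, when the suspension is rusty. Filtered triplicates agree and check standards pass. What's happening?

Most likely the iron is corroding away and releasing some of the nickel it captured. Early on, corrosion raises the pH, and nickel is adsorbed, precipitated as hydroxide and partly reduced to metal. Overnight, oxygen consumes the iron, which can undo this in two ways:

- The pH falls as dissolved ferrous iron turns to rust, so nickel desorbs or redissolves. This is my first bet, and holding the pH around 8.5 should largely prevent it.
- Nickel held on the metal is reoxidised or shed as the surface turns to oxide. The fix is less oxygen or earlier separation.

Less likely, fine rust is carrying nickel through your filter. If so, a 0.02 µm filter or ultrafiltration will lower both iron and nickel in the filtrate.

For a quick check, measure pH at one hour and next morning. Return the rusty suspension to its one hour pH, stir for an hour and resample. If removal recovers, pH control should be enough. Include an iron-free control at that pH to see how much is simple precipitation. If it doesn't recover, compare with an overnight run under nitrogen, vented because hydrogen forms.

Whether and when release happens varies between systems, so sample from 15 minutes until several successive points agree. Report the 95% as one hour removal, and take equilibrium from the late plateau, which may lie below 70%.

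In practice, I'd separate the solids at about one hour with a magnet and then a filter. If long aerated contact is unavoidable, add a fresh dose shortly before separation.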